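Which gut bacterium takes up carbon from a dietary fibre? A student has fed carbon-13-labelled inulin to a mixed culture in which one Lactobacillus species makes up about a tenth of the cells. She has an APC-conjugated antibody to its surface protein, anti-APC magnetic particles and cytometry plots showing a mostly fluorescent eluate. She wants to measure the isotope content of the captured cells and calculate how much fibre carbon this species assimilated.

Start from what the isotope instrument measures, which is all the carbon in the tube. Leaving reagent carbon aside, if a fraction f comes from other species, then

measured enrichment = (1 − f) × target enrichment + f × neighbour enrichment.

A target that assimilated nothing therefore appears labelled if its neighbours fed heavily.

Antibody specificity does not make f zero, because the magnet holds a labelled cell together with whatever adheres to it. Column washes leave that clump in place, and cytometry counts it as one positive event. The clump must be broken before separation. Since adhesion seems to depend on surface proteins, a protease is the natural tool, and brief trypsin treatment after bead binding can free the neighbours while leaving the target fluorescent and magnetic.

1. Stain with the APC antibody for 15 minutes at room temperature, then wash at 13,000 × g for 5 minutes.
2. Resuspend in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles for 15 minutes at 4 °C.
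3. Wash in separation buffer with the same spin, and drain thoroughly so that serum cannot inhibit the enzyme.
4. Digest in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C.
5. Apply to a conditioned column in the magnet, save the flow-through and wash three times.
6. Elute off the magnet in 500 µL buffer.

Antigens may differ in sensitivity, so she should first process one labelled sample with and without digestion. She should examine both fractions using gates set on pure cultures, confirm surface staining by microscopy, and plate and sequence the eluates. Lost recovery calls for a shorter digestion.

Finally, she should wash the cells in protein-free buffer and measure an identically treated pure culture grown without carbon-13 as her baseline.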